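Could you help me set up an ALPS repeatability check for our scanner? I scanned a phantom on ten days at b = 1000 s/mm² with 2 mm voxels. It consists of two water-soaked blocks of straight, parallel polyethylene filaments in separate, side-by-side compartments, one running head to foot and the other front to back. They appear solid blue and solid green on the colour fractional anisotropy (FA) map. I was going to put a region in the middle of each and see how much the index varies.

Your placement is fine. Choosing by colour goes wrong in brain tissue when a minority of left–right fibres shares a voxel with the main tract and raises Dxx unseen. Each of your compartments holds parallel filaments in a single direction, and neither runs left to right. There are no crossings to screen out, so use the ordinary colour map.

1. Process all ten sessions identically, correcting eddy currents and distortion. If you rotate the images, rotate the gradient directions with them.
2. Fit the tensor and export Dxx, Dyy and Dzz. Confirm that the blue block lies along z and the green block along y, since a tilted phantom changes these components.
3. Choose a central slice through both blocks, and use the same physical level for every session.
4. Centre a 2 × 2 voxel region in each block, clear of walls and air bubbles. Keep its size and position constant across days.
5. Take mean Dxx and Dyy from the blue region, which stands in for projection fibres. Take mean Dxx and Dzz from the green region, which stands in for association fibres.
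6. For each day, calculate ALPS = (Dxx,blue + Dxx,green)/(Dyy,blue + Dzz,green).
7. Report the mean, standard deviation and coefficient of variation, which is 100 times the standard deviation divided by the mean. Plot the index and its four components by date to look for drift, adding temperature if you recorded it.

If the filaments are packed evenly, diffusion should be similar in both directions across each block, giving an index near 1. Should one day stand out, inspect its positioning and image quality first. The result describes the repeatability of your scanner, setup and processing. Measurements in people will also vary with motion and anatomical placement.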